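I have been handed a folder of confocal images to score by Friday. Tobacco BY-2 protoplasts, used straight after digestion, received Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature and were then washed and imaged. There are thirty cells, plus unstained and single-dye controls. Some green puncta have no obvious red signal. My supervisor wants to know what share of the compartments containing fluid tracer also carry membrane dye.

First, can I trust that both dyes were available at the same time? In an intact plant cell I would doubt it. The wall may delay one dye more than the other, so a brief warm pulse can yield single-coloured endosomes that resemble sorting. There I would load both on ice for about 45 minutes before warming.

But these are fresh protoplasts. Their walls have been digested away, and both dyes met the plasma membrane essentially on mixing. There is no wall delay for cold loading to remove, so I will score the images as they are.

I will set thresholds from the unstained cells, check bleed-through with the single-dye controls, and confirm that the channels line up. Then, for each cell, I will divide double-labelled puncta by all Alexa-positive puncta and report the mean and spread across cells. Any intensity correlation goes in a separate column, since it answers a different question.

Green puncta that still lack red after those routine checks will be reported as fluid-containing compartments without detectable membrane dye.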